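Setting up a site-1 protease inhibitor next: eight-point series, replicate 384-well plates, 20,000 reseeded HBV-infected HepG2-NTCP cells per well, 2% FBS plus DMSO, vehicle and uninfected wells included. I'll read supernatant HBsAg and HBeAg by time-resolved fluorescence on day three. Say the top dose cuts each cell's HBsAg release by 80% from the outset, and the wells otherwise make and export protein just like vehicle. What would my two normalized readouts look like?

Each assay measures antigen accumulated in the medium since reseeding, so it tracks cell number multiplied by release per cell. HBeAg is made from its own transcript and matured by furin-type proteases, and its secretion doesn't need HBsAg. Lost cells or a general secretion block would lower both, but you've specified otherwise normal wells. Because inhibition starts immediately in freshly plated cells, there is also little earlier antigen to mask it.

After subtracting the uninfected background and normalizing to vehicle, the top dose should read about 20% for HBsAg and about 100% for HBeAg. Down the dilution series, HBsAg should climb towards 100% while HBeAg stays flat.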